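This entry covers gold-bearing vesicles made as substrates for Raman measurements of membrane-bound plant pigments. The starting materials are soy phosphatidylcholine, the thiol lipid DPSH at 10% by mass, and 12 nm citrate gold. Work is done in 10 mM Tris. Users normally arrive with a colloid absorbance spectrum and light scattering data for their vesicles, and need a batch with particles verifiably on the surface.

Give the vesicles a positive charge before introducing any gold.

1. Read their zeta potential in Tris. DPSH's phosphate normally makes it negative, so citrate particles are repelled before bonds can form.
2. If it is negative, extrude a 65:25:10 blend, by mass, of phosphatidylcholine, DOTAP and DPSH. Verify that the sign has reversed, because attraction brings gold within reach of the thiols.
3. Pipette 100 µL of vesicles (3 mg/mL) into 220 µL of colloid (about 1 mM gold atoms). Allow two hours of stirring at room temperature for attachment.
4. Test neighboring ratios and choose the highest loading without aggregation. The amounts come from DOPC formulations and may need adjusting for soy lipid.
5. Compare with both starting materials. Require a Z-average gain of roughly 15–45 nm, polydispersity of about 0.2 or less, no additional peaks, a reduced zeta potential and a small plasmon red shift after subtracting the vesicle spectrum. A shifted size peak alone can mislead.
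6. Run a DPSH-free control, because DOTAP also binds gold without thiols.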